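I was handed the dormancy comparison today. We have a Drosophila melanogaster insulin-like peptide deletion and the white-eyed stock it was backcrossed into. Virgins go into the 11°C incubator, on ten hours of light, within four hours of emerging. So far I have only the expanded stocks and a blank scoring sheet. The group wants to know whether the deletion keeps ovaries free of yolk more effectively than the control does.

Ordinarily I would choose one long exposure and treat it as full arrest, but that assumes arrest keeps deepening. In fact, I should expect yolk in something like half of normal females during the first two weeks, a low near week three, and a return to about half by weeks six to nine with no warming. A single date would confuse how deeply the flies arrest with how long they stay arrested.

I will therefore dissect both genotypes at weeks 0, 1, 2, 3, 4, 6 and 9, using four separate vials of ten each time. That means 280 females per genotype, plus spares. Any chamber at stage 8 or later makes a female positive.

The three-week figure has a narrow evidence base, and white-eyed controls can retain plenty of yolk even then, so I need our background's own minimum. If the deletion goes lower there, its arrest is deeper. If it stays low while the control climbs, it maintains arrest better. I will add week 12 if numbers allow.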